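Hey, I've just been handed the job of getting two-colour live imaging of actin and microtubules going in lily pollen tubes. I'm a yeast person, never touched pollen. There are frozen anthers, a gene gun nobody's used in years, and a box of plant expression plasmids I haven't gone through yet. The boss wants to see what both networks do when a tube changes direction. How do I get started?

I'd bombard the pollen with two plasmids and image the same day, getting each marker working alone first. Start by checking that the anthers are still good. Rehydrate some pollen in a humid box for 30 minutes, then rock it at room temperature in 7% sucrose, 1.6 mM boric acid, 0.1 mM calcium chloride, 1 mM KCl and 15 mM MES, pH 5.5. If much less than half germinates within two hours, try fresh Easter lilies.

Search the box for pollen promoters, ideally Zm13, otherwise LAT52, since 35S works poorly in pollen. Microtubules will be the harder label, so give them the green channel and compare N-terminally tagged tubulin with GFP-MAP4-MBD, which can give better contrast but causes bundling. Use Lifeact-mCherry for actin. Try Addgene or a pollen lab for anything missing.

Assuming the gun is a PDS-1000, have its seals, helium line and vacuum checked, then test it with pollen-driven GFP. Coat 1 micron gold with 2 to 5 micrograms of DNA using calcium chloride and spermidine. Spread about 10 mg of pollen on a damp filter and shoot from 6 cm with an 1100 psi disc. Rinse into medium, mount in a thin layer of 1% low-melting agarose in medium, and look after four to six hours. Expect a few percent to glow at best.

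On a spinning disk, start with both channels every three to five seconds. Choose dim tubes growing as fast as their untransformed neighbours, because excess Lifeact disturbs actin. You should see an actin fringe just behind the tip and long strands of both networks in the shank, with few microtubules at the apex.

Film spontaneous turns first, then try barriers in a microfluidic chamber if you need predictable ones. Check the microtubule pattern against antibody staining, and if lily expression stays poor, tobacco pollen is easier to transform.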